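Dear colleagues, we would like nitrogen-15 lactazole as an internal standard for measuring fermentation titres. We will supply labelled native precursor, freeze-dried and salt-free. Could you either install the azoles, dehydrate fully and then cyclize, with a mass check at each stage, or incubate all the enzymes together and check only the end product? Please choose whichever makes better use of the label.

Thank you for the details. The first route pushes one conversion to its limit, on the assumption that yield simply levels off. Often it falls again, as less favoured reactions catch up. Chemists who tag ketones in natural organic matter meet a similar curve, though its cause is unknown: a large reagent excess gives less tagged product than a moderate dose.

For you, the excess would be time with the dehydratase before ring closure is possible. Most of your product would be a different compound, unsuitable as a matched standard.

Having the azoles in place does not restrict that enzyme to the four native sites. It converts all five free serines, giving mainly Dha4-lactazole, 18 Da light (m/z 692.20 at 2+, before labelling). The obvious compromise, azoles first and the other two enzymes together, gives a product 18 Da heavy, probably because the ring closes before one slow serine reacts.

We will therefore combine everything at the start: 1–2 µM of each enzyme, 10 µM compatible glutamyl tRNA with its synthetase, glutamate and Mg-ATP, overnight at 25 °C. We will report the labelled native mass and one water on either side.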